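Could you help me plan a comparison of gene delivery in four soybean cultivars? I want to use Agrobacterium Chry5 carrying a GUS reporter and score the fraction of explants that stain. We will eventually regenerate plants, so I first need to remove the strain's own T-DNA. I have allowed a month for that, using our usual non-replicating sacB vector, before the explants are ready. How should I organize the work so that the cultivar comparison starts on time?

Your schedule depends most on the deletion. At the Chry5 T-DNA, a non-replicating donor can give no detectable crossovers, even after hundreds of colonies. Stronger sucrose selection cannot supply a missing first crossover. I would build a replicating donor with selectable, colored markers, which can recover this deletion.

1. Put sacB and a red chromoprotein gene on a pVS1 backbone that has no T-DNA borders.
2. Add 1-kb arms matching the DNA beyond the outermost T-DNA borders. Between them, insert spectinomycin resistance and GFP, with directly repeated FRT sites flanking the pair.
3. Check that the parent is spectinomycin-sensitive. Electroporate, then select on 100 µg/mL spectinomycin for three days at 28°C.
4. Grow about eight colonies overnight in separate antibiotic-free liquid cultures.
5. Plate on M9 containing spectinomycin and 10% sucrose.
6. Let the colors develop, then restreak green colonies with no red. Growth on sucrose alone does not establish backbone loss.
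7. Verify replacement by PCR with primers outside both arms.
8. Remove the cassette with an unstable Flp plasmid, leaving one FRT scar. Confirm excision by PCR and loss of green, then grow without antibiotics and verify that the Flp plasmid is gone.
9. Sequence the genome and confirm that the strain makes no galls, with the parent as a positive control. Test plant delivery separately with your GUS reporter.

This route has not been shown to beat an optimized suicide donor. If yours is already built, you can run it during the cloning, alongside no-DNA cells and a replicating plasmid with the same resistance. Those check selection and delivery, and any integrants verified by junction PCR can go forward conventionally.

Start the replicating construct now, and sow for the cultivar comparison once the disarmed strain has passed its delivery test.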